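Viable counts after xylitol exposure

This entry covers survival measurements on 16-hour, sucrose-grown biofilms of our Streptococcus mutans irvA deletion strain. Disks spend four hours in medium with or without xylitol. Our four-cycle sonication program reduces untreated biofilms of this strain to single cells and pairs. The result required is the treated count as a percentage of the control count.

1. Keep the four-cycle program for both groups. Xylitol can make biofilms resist sonication, requiring calibration on treated samples, but that response depends on irvA. This strain lacks the gene and disperses normally after xylitol.
2. Keep the tubes ice-cold during sonication, because heating can kill cells.
3. Dilute and plate both groups identically, so that their counts are comparable.
4. Divide the treated count by the control count and multiply by 100. Read a decrease as fewer viable cells, since there is no reason to expect extra clumping here.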